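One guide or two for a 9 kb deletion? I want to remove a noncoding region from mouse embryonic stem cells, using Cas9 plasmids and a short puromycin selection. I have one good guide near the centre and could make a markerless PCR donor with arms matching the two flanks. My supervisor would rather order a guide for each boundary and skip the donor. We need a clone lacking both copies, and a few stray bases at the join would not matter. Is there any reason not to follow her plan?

The edited fraction after selection is a share of the surviving cells, so it depends on the ways a cell can survive a cut. In Plasmodium knowlesi, which lacks canonical end joining, cut parasites generally repair from the donor or die. That is probably why one central guide and 800 bp arms can give around half edited parasites even with each arm 5 kb away. In that organism, you would lengthen the arms before adding a guide.

Your cells are mouse cells, and they join broken ends efficiently. A central cut will usually be resealed, often with a small indel, leaving a healthy cell that still carries the region. Longer arms do not close that route. Your supervisor's plan is the right one, because it lets end joining make the deletion.

1. Choose a specific guide at each boundary and confirm that both cut.
2. Design one primer pair spanning the deletion, set back from the cuts, and another pair inside the region.
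3. Deliver both guides with Cas9, apply your usual selection, and let the cells recover.
4. Run the spanning PCR on the pool. A band shows that deletions exist, but does not tell you how common they are.
5. Isolate single-cell clones and test a first batch with both primer pairs. Candidates give the spanning product and no internal product. Include parental DNA and a control amplicon so that a failed reaction cannot pass for a deletion.
6. If you need more candidates, estimate the fraction p lacking both copies and screen ln(0.05)/ln(1 − p) further clones for a 95% chance of another. If p were 0.1, that would be 29.
7. Sequence the junctions and confirm loss by a copy number assay, since paired cuts can also cause inversions and larger deletions.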